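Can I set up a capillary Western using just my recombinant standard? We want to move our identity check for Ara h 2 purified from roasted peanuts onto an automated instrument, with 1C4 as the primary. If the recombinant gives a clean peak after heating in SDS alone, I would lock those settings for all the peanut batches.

That peak only shows that your reagents work. On membrane Westerns, 1C4 detects non-reduced recombinant Ara h 2 but misses the protein purified from roasted peanuts until it is reduced. Your plan could therefore reject authentic batches.

The effect is known on membranes, so check whether it carries over to capillaries. Run equal amounts of the natural protein with and without dithiothreitol (DTT), added before separation, in the same run. If only the treated sample gives a peak, the other is a false negative, and you should lock the method with DTT included.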